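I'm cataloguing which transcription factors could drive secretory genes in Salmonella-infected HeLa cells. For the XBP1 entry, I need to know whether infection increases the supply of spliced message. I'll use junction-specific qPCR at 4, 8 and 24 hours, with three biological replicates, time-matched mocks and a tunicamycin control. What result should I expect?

Your signal lies at the end of several steps, and such signals can stay silent despite activity upstream. In plant roots, for instance, a lipid can rise greatly without attracting its fluorescent sensor, possibly because native proteins compete for it. Likewise, IRE1 can be phosphorylated and signal to JNK during infection with no gain in spliced XBP1, perhaps because the ligase RTCB drops. Not every lab finds this, and you would need to check it before claiming that IRE1 was off.

Your entry, however, concerns the finished message. If ligation fails, that message really isn't made, and qPCR gives the correct answer whatever IRE1 is doing.

So you may well see little or no induction, though your own cultures will decide. Go ahead with the qPCR unchanged, and report spliced XBP1 relative to mock at each time.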